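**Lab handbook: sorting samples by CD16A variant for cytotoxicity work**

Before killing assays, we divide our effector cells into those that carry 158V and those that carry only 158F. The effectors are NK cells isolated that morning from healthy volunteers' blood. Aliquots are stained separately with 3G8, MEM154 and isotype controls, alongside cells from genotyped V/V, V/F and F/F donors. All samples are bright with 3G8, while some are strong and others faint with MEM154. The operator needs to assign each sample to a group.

Faint MEM154 staining is ambiguous on transfectants such as NK-92, where even V can stain poorly, probably because receptor is sparse. These samples are fresh primary NK cells with abundant CD16, and the controls are the same kind of cell. The usual reading applies.

1. **Gate on live, single, CD3-negative, CD56-dim lymphocytes.** This selects the CD16-rich NK population and excludes other cells bearing CD16.
2. **Divide each antibody's geometric mean fluorescence by its isotype value.** This expresses staining relative to background.
3. **Confirm that 3G8 staining resembles that of the reference donors.** Because 3G8 detects both variants, this shows that ample receptor is present.
4. **Check that MEM154 separates the V-carrying references from the F/F reference.** Their receptor levels are comparable to the samples', so they are valid controls for this run.
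5. **Assign strongly MEM154-positive samples as V carriers and samples resembling the F/F reference as F-only.** At these receptor levels, V would have been detected.

Record the groups and proceed with the killing assays. No additional sequencing is needed for this routine grouping.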